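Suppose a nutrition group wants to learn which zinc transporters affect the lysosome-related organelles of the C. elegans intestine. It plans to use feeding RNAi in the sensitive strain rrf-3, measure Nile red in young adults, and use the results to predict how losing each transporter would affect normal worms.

**1. Would a brighter signal in rrf-3 justify predicting a brighter signal in wild type?**

It would not be enough. In another sensitive strain, eri-1(mg366), many Nile red hits are simply stronger than in N2, but some point the opposite way. Whether rrf-3 shares this behavior is an open question, so the group has to measure the direction in N2.

**2. How should it make that comparison?**

It should test every hit in four biological replicates of N2 and plot the two strains' log fold changes, each relative to its own vector control. Clones with opposing signs then need a simultaneous test in both strains, using shared cultures, matched stages, empty vector and a signal-lowering control such as pgp-2 RNAi. Opposition that disappears at this point probably came from differences between runs.

**3. What if a clone still brightens one strain and dims the other?**

After ruling out arrest and gut damage, the group should keep the transporter and state its effect in each strain. It should make its prediction for normal worms from a mutant allele or a rescue experiment.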